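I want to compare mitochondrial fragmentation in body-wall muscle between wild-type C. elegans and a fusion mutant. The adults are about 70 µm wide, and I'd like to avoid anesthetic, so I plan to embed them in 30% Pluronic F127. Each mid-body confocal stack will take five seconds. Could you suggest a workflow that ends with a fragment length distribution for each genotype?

Your length distributions depend first on the mount. Adults keep crawling in set F127, covering roughly 100 µm during a stack like yours, so a continuous tubule could appear as separate pieces. Gentle compression with 40 µm spacers still leaves about 25 µm. Gel with 30 µm spacers reduces mid-body and tail movement to 1–2 µm per five seconds, although the nose keeps swinging.

Suspend 30 µm polystyrene beads in 30% w/v F127 at 4°C. Place worms in 10 µL of buffer on a slide, and apply suspension around the drop and on a coverslip. Within two minutes, press down evenly onto a single bead layer, then let it set at room temperature.

Results differ between labs, so record brief time-lapses with and without compression. Follow the mitochondria themselves, since internal structures can shift a few microns, and compare their movement per stack with the smallest gap you must resolve.

Image both genotypes in sessions of about ten minutes, segment the stacks that resolve those gaps, and summarize fragment lengths animal by animal.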